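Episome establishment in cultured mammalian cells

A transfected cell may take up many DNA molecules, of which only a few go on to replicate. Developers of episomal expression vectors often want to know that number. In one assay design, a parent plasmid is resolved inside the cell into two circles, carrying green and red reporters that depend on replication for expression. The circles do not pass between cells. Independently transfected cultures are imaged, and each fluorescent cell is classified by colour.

The customary analysis takes the fraction f of fluorescent cells showing both colours and calculates the mean founder number as λ = 4 artanh(f). Its weakness is the assumption that both colours found equally often. A common parent supplies the circles equally, but one may establish much less readily. Doubles then become scarce, and λ can be underestimated by about half. Such skew is known from plant replicons, but its cause is unsettled and its size in other systems must be measured.

First, record green-only (G), red-only (R) and double-positive (B) counts for every culture and dose. Keeping all three matters most, because f alone provides only a lower bound.

Second, calculate λg = ln(1 + B/R) and λr = ln(1 + B/G), giving λ = λg + λr and green share p = λg/λ. As an exercise, take G = 700, R = 50 and B = 250. These give λ = 2.1 and p = 0.85, whereas the customary formula gives 1.0. Comparing total green with total red cells would understate this skew.

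Third, if repeats agree on λ, fit one λ per condition while allowing each repeat its own p. Maximise the sum of G ln(Pg) + R ln(Pr) + B ln(1 − Pg − Pr), where Pg = (exp(pλ) − 1)/(exp(λ) − 1) and Pr uses 1 − p in place of p.

Fourth, bootstrap whole cultures, and report p, λ and the mean per fluorescent cell, λ/(1 − exp(−λ)). An empty single-colour class leaves λ without a finite upper bound.

Finally, validate across conditions, since two parameters fit one sample exactly. Confirm co-delivery with non-replicating reporters, compare linked and separate constructs, and vary the dose tenfold. A stable λ argues against delivery being limiting.

The calculation assumes independent Poisson founders. It gives an average over detectable lineages and sets no maximum for any cell.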